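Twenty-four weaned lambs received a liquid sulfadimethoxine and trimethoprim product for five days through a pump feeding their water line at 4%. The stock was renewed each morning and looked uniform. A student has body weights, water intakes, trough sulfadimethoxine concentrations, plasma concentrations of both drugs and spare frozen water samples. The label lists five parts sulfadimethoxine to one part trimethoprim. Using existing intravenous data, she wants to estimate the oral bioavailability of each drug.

**1. Can she divide the sulfadimethoxine dose by five to get the trimethoprim dose?**

No. Poorly soluble trimethoprim can be lost between stock and trough, probably by precipitation. It can arrive at about 5% of target while sulfadimethoxine is near target, even from fresh, uniform-looking stock containing organic diluent.

**2. How should she calculate bioavailability?**

She should first assay trimethoprim in the saved trough water, checking its stability in storage. For each drug, ingested dose (mg/kg) is concentration (mg/L) times intake (L/kg), summed over the sampling intervals. Bioavailability is then (oral AUC / ingested dose) divided by (intravenous AUC / intravenous dose), where AUC is the total area under the plasma curve. Overstating the dose tenfold understates bioavailability tenfold.

**3. What if the saved water is unusable?**

She should report trimethoprim dose and bioavailability as "not determined", footnoting the nominal dose and warning that delivery may have been far lower. Plasma cannot establish intake, because even directly dosed oral trimethoprim barely reaches weaned lambs' blood. Evidence on delivery losses is too narrow to supply a correction factor.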